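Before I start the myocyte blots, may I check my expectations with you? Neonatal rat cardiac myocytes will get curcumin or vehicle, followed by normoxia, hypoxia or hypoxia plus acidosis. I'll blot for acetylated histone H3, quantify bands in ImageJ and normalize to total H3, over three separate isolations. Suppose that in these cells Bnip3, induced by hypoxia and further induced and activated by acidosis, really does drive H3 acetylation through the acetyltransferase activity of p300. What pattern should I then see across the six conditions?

Let's draw the chain first: hypoxia induces Bnip3, acidosis increases and activates it, and p300 then acetylates H3. Curcumin inhibits that last step, so we can ask what else our additions do along the way.

Curcumin is promiscuous, and it could lower Bnip3 expression, for example by interfering with HIF signaling. To explain the whole effect, it would have to remove much of the induced Bnip3, which we cannot assume. Either action would lower acetylation, however, so our predicted pattern survives. It matters only if we claim that the drug proves direct p300 involvement, and probing the same lysates for Bnip3 would address that alternative.

Next we have the medium and plastic. Curcumin adsorbs to surfaces, binds serum proteins and degrades at neutral pH, while lasting longer in acid. Exposure may therefore differ between conditions. It would have to lose nearly all activity to erase the inhibition, and it should be most stable where we expect the largest signal. With fresh, light-protected dosing, this mainly affects how complete the suppression is.

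Finally, the solvent and the stress itself could affect the cells. Matched DMSO at around 0.1% should do little, and total H3 corrects for cell loss, provided we harvest before widespread death. Prompt denaturing lysis will preserve the acetylation, and curcumin's color and fluorescence should not matter after electrophoresis.

So with vehicle we expect low acetyl-H3 relative to total H3 in normoxia, a modest rise at most in hypoxia, where Bnip3 is present but less active, and the highest level in hypoxia plus acidosis. With curcumin, normoxia should sit at or somewhat below baseline, any hypoxic rise should shrink, and the hypoxia-plus-acidosis signal should fall toward baseline, giving the largest absolute drop. Some signal will remain because other acetyltransferases also act on H3. That pattern would be consistent with your proposed pathway.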